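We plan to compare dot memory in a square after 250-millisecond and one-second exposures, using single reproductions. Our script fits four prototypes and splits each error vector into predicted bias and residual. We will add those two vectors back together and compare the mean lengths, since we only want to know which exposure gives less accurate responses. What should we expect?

Your script fixes a count in advance, and an imposed count can distort everything fitted around it. In dot memory, four prototypes can miss graded attraction near edges and vertices, leaving some real bias labelled as residual. Mapping that attraction would take serial reproduction, and the number of peaks would depend on exposure and smoothing.

For this to mislead you, though, your outcome would have to depend on how the error is divided. You add the parts together again, and whatever the bias term loses, the residual gains exactly. The sum is simply the displacement from dot to response, under any number of prototypes.

The briefer exposure will probably give larger errors, and your comparison will measure that fairly. Run the script as it stands, and report the difference in mean distance with its confidence interval.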